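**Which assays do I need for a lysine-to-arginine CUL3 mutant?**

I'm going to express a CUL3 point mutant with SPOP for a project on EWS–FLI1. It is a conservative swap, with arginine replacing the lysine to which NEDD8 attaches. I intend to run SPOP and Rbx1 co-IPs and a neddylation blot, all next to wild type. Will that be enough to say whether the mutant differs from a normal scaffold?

Yes, your panel suits this mutant.

The time to distrust those assays is when all three look normal and you want to conclude that the substrate gets degraded. CUL3 E358Q is the known example. In cell culture it binds SPOP and Rbx1 and takes on NEDD8, but it doesn't drive EWS–FLI1 down. A mutant that passes everything therefore needs substrate levels and adaptor–substrate binding checked before anyone calls it neutral.

You, however, are removing the NEDD8 acceptor. Arginine keeps the positive charge but cannot form that linkage, so the defect lies in something your panel measures directly. There is no clean set of results here to lull you into a wrong call.

Express mutant and wild type at similar levels, and probe for the tag so that endogenous CUL3 doesn't confuse the picture. Make sure the slower-migrating, neddylated form is plainly visible in the wild-type lane. Run the co-IPs as intended, and once the blot confirms loss of the modification, report the mutant as neddylation-defective.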